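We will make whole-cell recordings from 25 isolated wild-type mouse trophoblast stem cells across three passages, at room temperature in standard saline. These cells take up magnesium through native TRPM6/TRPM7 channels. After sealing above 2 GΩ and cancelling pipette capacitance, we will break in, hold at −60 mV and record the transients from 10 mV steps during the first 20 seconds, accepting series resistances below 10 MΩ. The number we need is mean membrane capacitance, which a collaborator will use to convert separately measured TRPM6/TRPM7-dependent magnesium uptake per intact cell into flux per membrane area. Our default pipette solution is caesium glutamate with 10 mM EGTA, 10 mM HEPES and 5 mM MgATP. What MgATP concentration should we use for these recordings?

The reason to consider changing MgATP is that intracellular magnesium and Mg-nucleotides inhibit TRPM6/TRPM7, so 5 mM would be a poor choice for recording maximal channel currents. Your number, however, is capacitance, which depends on membrane area and is essentially independent of whether those channels are open. The uptake is measured separately in intact cells, which never meet your pipette solution.

Could MgATP still change the area you measure? That would require appreciable exocytosis or endocytosis after break-in. Your recording ends within 20 seconds, while the cell is still exchanging with the pipette, and room temperature slows trafficking. The 10 mM EGTA also keeps bulk calcium low, suppressing calcium-triggered fusion. There is little opportunity for the solution to remodel the membrane.

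Could channel conductance distort the transients? With series resistance below 10 MΩ, even a membrane resistance as low as 500 MΩ would bias a simple charge estimate by only about 4%, and the standard calculation including both resistances accounts for that. At −60 mV in saline containing divalent ions, inward TRPM6/TRPM7 current should be small anyway. Removing MgATP would encourage that current to develop, which offers no benefit here.

The remaining electrical conditions also fit. For an illustrative 15 pF cell, 10 MΩ gives a time constant of 150 µs, which an ordinary patch amplifier can resolve. Pipette capacitance is cancelled, and isolated cells have no coupled neighbours to inflate the estimate. Sampling 25 cells across three passages should give a useful mean, with a standard error of roughly 6% if cells vary by 30% and passages are similar.

Use your default 5 mM MgATP and go ahead as planned.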